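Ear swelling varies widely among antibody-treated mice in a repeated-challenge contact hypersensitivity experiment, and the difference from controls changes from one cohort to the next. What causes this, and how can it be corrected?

Assuming this is a rat depleting antibody such as anti-Ly6G, the likeliest cause is uneven escape from depletion. Mice develop anti-rat antibodies after about a week, each at its own pace, while the marrow releases young neutrophils that are harder to clear. Later challenges therefore hit a mixture of depleted and recovered animals.

The quickest clue is your controls. If they cluster tightly, suspect depletion or its timing. If they also scatter, suspect the model.

- For escape, count blood neutrophils before each challenge and plot them against each mouse's swelling. Use CD11b, Ly6C and side scatter or intracellular Ly6G, because surface Ly6G is masked. If they rebound, use murinized 1A8, or 25 micrograms of rat 1A8 daily plus 50 micrograms of MAR18.5 every other day. Murinized 1A8 can raise monocytes, which might affect swelling, so count them per microliter and per ear. If they rise above isotype controls, confirm with a regimen that leaves them stable.
- For timing, keep the interval between dosing and challenge fixed, usually 24 hours. Neutrophils also contribute to sensitization, so start afterward if you are studying elicitation.
- For model variation, make hapten fresh, pipette a fixed volume, and have one blinded person measure the same spot with a constant-pressure gauge, subtracting each ear's baseline. Match age and sex, and mix treatments within cages.

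Analyze cohorts together, accounting for cohort and repeated measurements, and set any depletion cutoff beforehand. If depletion still won't hold, restrict it to a few days around one challenge or use a genetic model.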